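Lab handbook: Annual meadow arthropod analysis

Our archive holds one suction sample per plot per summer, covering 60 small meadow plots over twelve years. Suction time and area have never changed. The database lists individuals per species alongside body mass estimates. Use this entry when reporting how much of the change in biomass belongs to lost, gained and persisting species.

1. Randomly split each sample's individuals into halves A and B. Unlike pooling years, this keeps real decline out of the noise estimate.
2. Calculate lost, gained and shared-species biomass change between halves, both ways. No time separates them, so this measures sampling noise.
3. Compare years using those same halves, A–A and B–B, because noise depends on sample size.
4. Regress each component on years elapsed, entering step 2 at zero. Departures from that point indicate change.
5. Check against field duplicates where possible, because validation is limited.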